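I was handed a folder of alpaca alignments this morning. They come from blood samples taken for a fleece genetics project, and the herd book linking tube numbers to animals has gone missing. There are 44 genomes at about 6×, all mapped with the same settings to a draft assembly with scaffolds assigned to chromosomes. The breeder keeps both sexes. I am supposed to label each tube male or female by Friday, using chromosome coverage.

Females carry twice as many X copies as males, so the sexes should separate even if an imperfect reference drags both values down. I should rely on that separation rather than expect 1.0 and 0.5. Ordinary ewes on Oar_v4.0 sit around three quarters, under the human female threshold of 0.80, and my alpacas might do something similar. Having 6× won't protect me from a systematic shift.

First I need reads divided by length for each chromosome. I'll divide X by every autosome in turn and take the mean, Rx. Its standard error is the ratios' standard deviation over the square root of the number of autosomes used.

Then I'll plot everyone before choosing any threshold. Given two modes roughly twofold apart, I'll locate them with two-cluster k-means and put two cutoffs in the gap. Females need Rx minus 1.96 standard errors above the higher cutoff, and males need Rx plus 1.96 standard errors below the lower. The rest stay unlabelled.

I can't assume the sheep cutoffs, 0.65 and 0.50, transfer. If I see only one mode, I'll request known-sex controls, since k-means would split it regardless.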